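Gas detector autoradiography is used to count radioactive particles in slices of resin, each appearing as a hotspot. In thick slices, air pockets and dust also make spots, probably by accumulating and releasing charge, and the count comes out too high. A simple image feature seldom has just one possible source, so crediting every instance to the interesting source exaggerates it.

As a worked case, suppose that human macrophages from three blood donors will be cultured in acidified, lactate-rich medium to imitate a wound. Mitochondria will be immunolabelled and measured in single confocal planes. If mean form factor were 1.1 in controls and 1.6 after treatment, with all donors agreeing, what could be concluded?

The feature being credited here is loss of roundness. Fused tubules are the true particles, while buds and touching fragments are the air pockets. Since a circle scores 1, almost any deformation of these controls raises the value, and a claim of fusion could be backwards.

The result would show only that mitochondria became less circular, because round ones can score higher as they fragment, probably by budding. Hotspots can be screened from timestamps already recorded, but these fixed images call for a second measurement. Size 100–150 mitochondria per condition by transmission electron microscopy at the matching time. Infer elongation if maximum diameters increase and tubules are continuous, and favour fragmentation if diameters decrease.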